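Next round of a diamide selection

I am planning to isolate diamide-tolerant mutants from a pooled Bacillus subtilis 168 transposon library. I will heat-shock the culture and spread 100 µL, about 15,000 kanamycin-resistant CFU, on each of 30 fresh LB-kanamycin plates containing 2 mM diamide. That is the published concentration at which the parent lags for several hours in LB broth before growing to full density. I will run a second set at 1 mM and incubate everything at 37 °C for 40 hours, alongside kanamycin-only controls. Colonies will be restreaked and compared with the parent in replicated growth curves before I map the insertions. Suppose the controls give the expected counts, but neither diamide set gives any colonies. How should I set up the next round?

The 2 mM figure comes from broth, where a lag followed by full growth need not mean that cells can grow in 2 mM diamide. Diamide is used up as it oxidizes thiols, and living cells keep regenerating those thiols. A dense culture can therefore spend several hours consuming the compound and resume growth once little is left. Your plates would have only 15,000 scattered cells facing perhaps 25 mL of agar, with fresh diamide diffusing in to replace whatever each cell destroys. Even 1 mM could be far beyond what a single cell can withstand, including one with a useful insertion.

Normal control counts would rule out a dead library, a dilution error or the wrong kanamycin concentration. They would also show that the heat shock leaves the expected number of viable cells, although it could still affect their sensitivity to diamide. Too little sampling is unlikely, since 450,000 CFU per set is about a hundred per gene, provided the library is reasonably diverse. Diamide decaying in the agar would give you extra colonies, so that cannot explain empty plates.

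It remains possible that no single insertion gives much tolerance, but you could not conclude that from two doses that may both be well above the parent's limit. I think excessive dose is much the likeliest explanation, though I cannot predict the right concentration from the broth result. More plates or longer incubation at the same doses would probably tell you little.

For the next round, find the limit on agar first. Plate the library on 0, 0.025, 0.05, 0.1, 0.2, 0.4, 0.7 and 1 mM diamide, keeping the same heat shock, inoculum, plate age and 40 hour incubation. Nearly all its members should behave like the parent, so it will reveal the background threshold while letting you keep kanamycin in the plates. Then run the full selection at the lowest concentration that suppresses bulk growth, and at about one and a half times that.

When you confirm candidates, streak them beside the parent on kanamycin-free agar at the selecting dose, and match starting densities closely in the growth curves. Otherwise, a slightly heavier inoculum could shorten the lag and pass for tolerance.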